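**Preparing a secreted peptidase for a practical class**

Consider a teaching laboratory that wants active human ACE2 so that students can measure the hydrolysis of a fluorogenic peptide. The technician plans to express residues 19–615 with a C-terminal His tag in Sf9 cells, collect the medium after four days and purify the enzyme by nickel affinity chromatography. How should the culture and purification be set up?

A standard preparation is appropriate. The full ACE2 ectodomain, residues 19–740, removes its own C-terminal His tag in insect-cell culture, and needs either the T371W mutation or EDTA to retain it. This construct, however, ends at residue 615. It is the catalytic domain alone, which in practical experience purifies with an ordinary C-terminal His tag. It lacks the dimerizing neck, but the class has no need of a dimer. Grow the wild type without EDTA, exchange the clarified medium into binding buffer at pH 8, load the nickel resin, wash, and elute with imidazole.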